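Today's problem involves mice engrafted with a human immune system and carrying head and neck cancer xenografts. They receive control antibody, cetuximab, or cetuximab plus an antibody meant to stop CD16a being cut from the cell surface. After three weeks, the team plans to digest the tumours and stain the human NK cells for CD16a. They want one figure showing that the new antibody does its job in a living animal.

Notice that every cell in that figure will come from inside a tumour. Staining reports the balance of synthesis, internalisation and cleavage, and this drug is aimed only at cleavage. Within a tumour, receptor engagement and cytokines such as TGF-β probably lower CD16a by other routes, although that explanation is unproven. An effective combination can therefore leave tumour NK cells with less CD16a.

So bleed the mice, and build your figure on circulating NK cells. Lyse the red cells and stain promptly in the cold, using a CD16 clone that you have shown does not compete with the drug. Because these cells are human, gate live human CD45⁺CD3⁻CD56⁺ singlets, exclude myeloid cells, and keep CD16 out of the definition. Set positivity with a fluorescence-minus-one control and calculate 100 × CD16a⁺ NK cells / all NK cells for each mouse.

Then ask two questions in order. Does cetuximab lower that percentage relative to control? Does adding the drug prevent the fall? The evidence comes from mice with humanised Fcγ receptors, so pilot both comparisons in your engrafted animals.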